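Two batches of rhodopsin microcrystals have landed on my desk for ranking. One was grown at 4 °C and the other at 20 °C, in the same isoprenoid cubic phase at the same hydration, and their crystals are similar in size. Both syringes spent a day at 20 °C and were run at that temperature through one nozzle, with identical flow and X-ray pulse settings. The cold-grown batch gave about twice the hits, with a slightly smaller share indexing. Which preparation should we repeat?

Cold and doubled hits together make me think about stream thickness. A cubic phase that is cold as it leaves the nozzle can be stiff enough to swell and collect in lumps under the pulses, raising the hit rate without any change in crystal concentration. But these batches were both equilibrated and injected at 20 °C, with matching composition. Only their growth temperatures differed, so there is no chilled stream to correct for.

I can take the ordinary reading, which is that the cold-grown batch holds more diffracting crystals per volume. To estimate how many more, I will convert each hit fraction H to crystals per shot with −ln(1 − H) and take the ratio. A little less indexing success is natural in a denser sample, because more shots catch two crystals.

I will rank the batches by indexed frames over total frames, then merge equal numbers of patterns to compare resolution and signal-to-noise. If the cold-grown batch yields more at comparable quality, that is the preparation we repeat.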